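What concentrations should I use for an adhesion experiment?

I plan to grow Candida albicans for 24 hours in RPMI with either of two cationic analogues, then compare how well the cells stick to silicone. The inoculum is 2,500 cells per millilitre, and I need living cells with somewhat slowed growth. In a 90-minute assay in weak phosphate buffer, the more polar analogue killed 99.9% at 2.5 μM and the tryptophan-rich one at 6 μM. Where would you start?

Best answer: Probably near 1.5 to 3 μM for the tryptophan-rich analogue and 20 to 38 μM for the polar one, despite their order in buffer.

The usual tenfold allowance for salt could leave you nothing to assay. Hydrophobic, aromatic peptides can retain much of their activity in salt, and a sparse inoculum, long exposure and milder endpoint can cancel the remaining loss. Their buffer killing concentration may then already stop growth, so I took one quarter to one half of it. Polar relatives can lose far more activity, so I multiplied that value by 8 to 15.

These factors have thin support. Check which peptide still kills in phosphate-buffered saline. Better still, run an XTT assay on twofold dilutions from 0.4 to 100 μM under your exact culture conditions. Use one quarter to one half of each concentration that reduces the signal by 90%.

Either way, keep a dilution plate alongside and confirm substantial but reduced growth with mostly intact membranes. Don't reuse these doses on biofilms.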